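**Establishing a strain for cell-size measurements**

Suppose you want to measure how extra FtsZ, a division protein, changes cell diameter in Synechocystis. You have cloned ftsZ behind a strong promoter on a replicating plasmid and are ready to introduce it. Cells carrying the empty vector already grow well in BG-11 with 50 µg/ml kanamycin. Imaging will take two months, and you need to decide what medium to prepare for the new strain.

Most people would reuse 50 µg/ml and, if the cultures died, try 25 or 10. All three doses may fail. A strain overexpressing a dosage-sensitive protein from a plasmid may be sustainable at only about a tenth of the empty-vector dose. The likely reason is that stronger selection favors cells with more plasmid copies, which then make a lethal amount of the protein. Find the working dose as follows.

1. Include low-dose plates when selecting the strain, as a precaution. Start liquid cultures near one fifteenth of the empty-vector dose, here about 3.3 µg/ml, with a backup near 2.
2. Set up a twofold series at 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml. Repeat it for each host background, since a host with less of its own protein may tolerate more.
3. Grow plasmid-free cells at the same doses to learn which ones still select.
4. Carry every culture through several subcultures. This step is essential, because initial growth can overstate the sustainable dose about fourfold. At each transfer, pellet a sample and inspect the supernatant. Blue color means that lysed cells have released phycobiliproteins.
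5. Choose a dose that gives repeated growth without lysis and retains the plasmid. If plasmid-free cells also survive it, use early passages and verify the plasmid often. Do not raise the dose into the lytic range.
6. Confirm elevated FtsZ by immunoblot against the empty-vector strain, since plasmid presence does not prove overexpression. Grow both strains at the final dose for the blot and for imaging.

These rough factors rest on limited observations, mainly of the shape regulator BolA in Fremyella diplosiphon. The copy-number explanation is untested, and plate doses are not established, so let your own series set the threshold for FtsZ.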